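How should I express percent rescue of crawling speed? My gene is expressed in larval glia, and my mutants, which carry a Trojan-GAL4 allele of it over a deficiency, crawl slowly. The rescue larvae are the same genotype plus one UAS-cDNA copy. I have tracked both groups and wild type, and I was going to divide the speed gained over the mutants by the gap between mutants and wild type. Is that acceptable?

Comparing rescued animals directly with mutants goes wrong when the rescue cross introduces a driver that changes the phenotype by itself, for example by disrupting another gene that glia need. Your cross introduces no extra driver. The GAL4 insertion is your mutant allele, so both groups already carry it at the same dose.

Go ahead as planned. Using mean speeds, calculate 100 × (rescue − mutant)/(wild type − mutant), and report the speed gained with its confidence interval. Your existing mutants are the right baseline.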